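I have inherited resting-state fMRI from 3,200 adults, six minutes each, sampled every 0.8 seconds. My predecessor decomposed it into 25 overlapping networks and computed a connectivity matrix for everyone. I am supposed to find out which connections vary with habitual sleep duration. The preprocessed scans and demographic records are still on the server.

I should refit with stochastic PROFUMO (sPROFUMO) at 100 and 150 modes, keeping 25 as a reference. Fewer edges sound safer, but one time course captures half of a broad network's variance at best. Merging its distinct signals probably creates spurious edges that differ between people. Larger fits retain the broad networks and add overlapping subcomponents, so I expect sparser, far more consistent connectivity, even from six minutes.

First I must count the non-empty, non-artefactual modes in the group and in individuals. Classic PROFUMO can leave only about 40, and switching versions may not suffice. I will use everyone, smooth uniformly to about 5 mm FWHM, and skip subject-level SVD reduction.

Then I will compute Tikhonov-regularised partial correlations (parameter 0.01), apply z = atanh(r), and correlate upper triangles between people. The group prior could inflate that agreement, so I will repeat this with time courses regressed without it and check that split halves identify individuals. Cross-validated age prediction can choose the dimensionality, leaving sleep untouched until afterwards.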